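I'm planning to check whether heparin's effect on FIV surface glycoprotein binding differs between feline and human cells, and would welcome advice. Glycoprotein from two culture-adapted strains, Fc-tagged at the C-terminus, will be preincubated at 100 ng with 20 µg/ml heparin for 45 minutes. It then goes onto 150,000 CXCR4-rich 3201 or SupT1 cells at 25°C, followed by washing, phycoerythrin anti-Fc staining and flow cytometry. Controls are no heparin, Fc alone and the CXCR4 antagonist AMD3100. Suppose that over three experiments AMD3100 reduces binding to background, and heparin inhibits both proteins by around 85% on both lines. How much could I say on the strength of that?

If your conclusion later proved wrong despite good controls, I'd look first at what those controls share. Fc alone excludes binding through the tag, but cannot show whether the fusion alters the glycoprotein's response to heparin. For that to explain your result, the tag would have to create the heparin sensitivity. This seems unlikely, because Fc is not a strong heparin binder, whereas culture-adapted FIV glycoproteins have basic V3 regions that readily account for interactions with both heparin and CXCR4. Dimerisation through Fc could shift the potency, but the same protein goes onto both lines, so it is unlikely to manufacture their agreement.

Next I'd ask whether heparin was merely blocking attachment to cell-surface heparan sulfate. That would require most of your signal to be independent of CXCR4, and its fall to background with AMD3100 argues strongly against this. Free heparin is also washed away before staining, leaving little opportunity to interfere with detection.

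The remaining blind spot is the single dose. Assuming roughly 100 µl, you have a little over 1 µM heparin against a few nanomolar glycoprotein. If that is near the plateau of inhibition, the lines could differ severalfold in half-maximal concentration and still both give about 85%. This limits a claim of equal sensitivity, but leaves the inhibition itself intact.

You could say that 20 µg/ml heparin strongly inhibits CXCR4-dependent binding of both culture-adapted glycoproteins, to a similar extent on feline 3201 and human SupT1 cells. The effect is therefore not peculiar to the feline cells or their receptor, and you have no evidence of a difference at this dose. A heparin titration would be needed to claim equal potency, and the result does not by itself extend to field strains or virion entry.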